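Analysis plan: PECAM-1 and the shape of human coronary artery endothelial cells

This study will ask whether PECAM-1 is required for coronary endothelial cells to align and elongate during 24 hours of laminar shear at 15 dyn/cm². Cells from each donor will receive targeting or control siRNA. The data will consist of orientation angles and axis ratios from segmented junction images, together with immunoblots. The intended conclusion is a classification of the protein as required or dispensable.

The conventional analysis contrasts knockdown with control in a single flow medium, which cannot show whether the verdict depends on that medium. For VEGFR2 in HUVECs it does: silencing suppresses alignment and elongation in M199 but not in serum-matched EBM-2. Such dependence is not established for PECAM-1 or coronary cells, so we will test for it.

Both siRNA groups from every donor will be sheared in both media, each containing 2% fetal bovine serum and 1% penicillin/streptomycin. Depletion and monolayer integrity will be confirmed per medium. Each channel will be summarised from more than 500 cells spanning at least five fields.

For each donor and outcome, the primary contrast will be:

D = (knockdown − control in M199) − (knockdown − control in EBM-2).

We will estimate D and both within-medium effects across donors, with confidence intervals. Differing effects will be reported as medium-dependent and investigated in the revealing medium. We will use the word dispensable only if both media show no impairment, and only for the media, shear and degree of depletion tested.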